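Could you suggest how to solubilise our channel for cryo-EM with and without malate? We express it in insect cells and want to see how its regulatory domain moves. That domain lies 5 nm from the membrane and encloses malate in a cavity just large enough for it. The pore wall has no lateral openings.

The customary choice is dodecyl maltoside with cholesteryl hemisuccinate (CHS), which puts a ligand-like additive in both samples. Such ingredients can compete by sheer abundance, as phosphate buffer does with the substrates of the antibiotic-degrading enzyme KPC-2.

Competition requires access, however. In a susceptible channel, the sterol of CHS lodges in lateral openings and presents its succinate to the malate sites, probably trapping lipid-plugged states and hiding the ligand's effect. Yours has no such openings, and its distant cavity cannot accommodate a succinate tied to a sterol.

Go ahead with 1% dodecyl maltoside and 0.1% CHS for extraction, lower both for gel filtration, and freeze one preparation with and without malate.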